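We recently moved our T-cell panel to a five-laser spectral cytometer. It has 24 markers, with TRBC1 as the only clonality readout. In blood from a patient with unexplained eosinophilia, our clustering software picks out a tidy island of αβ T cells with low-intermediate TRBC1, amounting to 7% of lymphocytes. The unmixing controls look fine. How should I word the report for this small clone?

**Best answer:** Report a TRBC1-dim subset, 7% of lymphocytes, indeterminate for clonality. Staining for TRBC1 alone commonly creates spurious dim subsets, including in benign blood, and spectral detection cannot supply the missing isoform. If TRBC1 helped define the island, its uniform staining proves nothing.

Recluster without TRBC1, using markers such as CD4, CD5, CD7 and CD8. Then restain with TRBC1 and TRBC2 together, collecting at least 200 events in the independently defined population. Call it restricted if one isoform exceeds 85%. Vβ analysis or TCR gene rearrangement testing can serve instead.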